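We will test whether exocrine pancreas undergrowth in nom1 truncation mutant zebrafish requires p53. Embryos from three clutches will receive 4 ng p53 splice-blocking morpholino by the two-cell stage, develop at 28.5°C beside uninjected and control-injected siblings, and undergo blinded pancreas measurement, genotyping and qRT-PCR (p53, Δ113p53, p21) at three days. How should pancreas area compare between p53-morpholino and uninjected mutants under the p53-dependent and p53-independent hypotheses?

If the undergrowth requires p53, morpholino-injected mutants should have larger pancreases than uninjected mutants, approaching the area in wild-type siblings given the same injection. Partial recovery would indicate a partial contribution. If it is p53-independent, both mutant groups should remain similarly small. Control-injected mutants should match uninjected mutants under either hypothesis.

Knockdown can restore growth only to the extent that p53-driven arrest or apoptosis limits it. A morpholino fading before measurement could mimic independence, but an early 4 ng dose can reasonably be expected to act through three days, and the qRT-PCR checks this at the endpoint. Both Δ113p53 and p21 are p53 targets, so a fall towards wild-type levels in injected mutants shows that the pathway is still suppressed.

We will compare areas by genotype and treatment within each clutch. Suppressed targets with a larger pancreas will be read as p53 dependence, and suppressed targets with an equally small pancreas as p53-independent undergrowth.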